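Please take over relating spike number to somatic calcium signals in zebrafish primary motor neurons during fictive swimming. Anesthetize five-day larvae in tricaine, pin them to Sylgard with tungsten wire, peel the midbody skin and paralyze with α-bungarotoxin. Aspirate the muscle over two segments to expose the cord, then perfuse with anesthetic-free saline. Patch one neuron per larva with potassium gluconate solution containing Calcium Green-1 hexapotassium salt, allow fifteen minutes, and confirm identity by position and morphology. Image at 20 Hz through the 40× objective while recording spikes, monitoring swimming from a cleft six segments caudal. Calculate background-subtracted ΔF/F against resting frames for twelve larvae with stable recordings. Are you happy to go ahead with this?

From the larva's side, the first question is whether it can still produce swimming when we record. Tricaine suppresses sodium channels, but it washes out within roughly minutes, and we have anesthetic-free perfusion throughout patching and the fifteen-minute wait. Bungarotoxin keeps the muscle still while leaving the spinal rhythm largely intact. The caudal recording tells us directly whether swimming has returned and travels past the dissection.

Next, the neuron is being dialyzed with gluconate solution and dye. The hexapotassium salt cannot cross membranes, which suits pipette loading, and fifteen minutes should bring such a small soma close to equilibrium. Dye spilled on approach should largely clear with perfusion, with background subtraction handling the remainder. Some calcium current rundown is possible, but it is an ordinary limit of whole-cell recording, and nothing here suggests it will be unusually severe.

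Are the resting frames really at rest? Primary motor neurons are generally silent between bouts and are recruited mainly during vigorous swimming. The blue excitation light may itself provoke a bout, but we record every spike, so we can recognize quiet periods and count the spikes however they were triggered.

During a burst, spikes will arrive faster than our 50-millisecond frames. That would matter if we needed their timing from the images, but the electrode supplies it, and the fluorescence decays over roughly hundreds of milliseconds or longer, so 20 Hz should capture the summed response. Calcium Green-1 buffers calcium and may approach saturation in long bursts. Any flattening will be visible against the known spike counts and is part of the relationship we are measuring for this indicator.

I would go ahead as planned. I am fairly confident that the risks of lingering anesthesia, incomplete loading or a contaminated baseline are low enough to need no change.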